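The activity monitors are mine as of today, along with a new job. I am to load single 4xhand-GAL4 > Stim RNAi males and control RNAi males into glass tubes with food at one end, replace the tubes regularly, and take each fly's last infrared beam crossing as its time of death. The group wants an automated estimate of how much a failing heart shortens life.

Ordinarily I would load intact flies and compare their final crossings, but that would charge wing-related deaths to the heart. Stim knockdown with this driver also damages wings, probably because the wing hearts express hand. A fly stuck to its food stops crossing the beam whatever its heart is doing, and my normal-winged controls would not share that risk.

So on eclosion day I will note wing condition, then snip both wings near the hinge from every male of both genotypes, using equally brief CO₂. Picking only the good-looking flies won't do, because I might select weak knockdown. After recovery they go into tubes, with age counted from eclosion. My estimate will be the clipped control Kaplan–Meier median minus the clipped knockdown median, in each of three independent cohorts.

In vials I would expect wings to inflate the gap about 2.5-fold, but that rests on little evidence and may differ in tubes. I will reserve channels for intact flies to find out. I also need tinC-GAL4, which spares wings, because clipping cannot exclude other tissues expressing my driver.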